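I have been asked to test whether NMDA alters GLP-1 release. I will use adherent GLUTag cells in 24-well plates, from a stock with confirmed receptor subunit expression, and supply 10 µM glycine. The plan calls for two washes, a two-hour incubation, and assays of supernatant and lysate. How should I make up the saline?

Missing receptors would be the usual worry, but expression is already confirmed.

Unblocking the channel means removing magnesium, so I would be washing an attached layer in an altered liquid. Weakly held material can shift under such handling. On printed gene-delivery arrays, early rinses can mix up neighbouring spots, possibly by moving vector or cells. Primary gut crypts can come off rapidly without magnesium, depleting the lysate and exaggerating percentage release.

For that to trouble me, my cells would have to be intolerant of the omission. These are GLUTag cells, which keep normal viability and basal secretion in magnesium-free buffer.

I will therefore use conventional HEPES saline at pH 7.4 with the MgCl₂ left out, retaining 2.6 mM calcium and adding 1 mM glucose, 0.1% BSA and the glycine. NMDA and vehicle wells will be washed and incubated as usual, with a parallel set at 300 µM glycine in case 10 µM is too little.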